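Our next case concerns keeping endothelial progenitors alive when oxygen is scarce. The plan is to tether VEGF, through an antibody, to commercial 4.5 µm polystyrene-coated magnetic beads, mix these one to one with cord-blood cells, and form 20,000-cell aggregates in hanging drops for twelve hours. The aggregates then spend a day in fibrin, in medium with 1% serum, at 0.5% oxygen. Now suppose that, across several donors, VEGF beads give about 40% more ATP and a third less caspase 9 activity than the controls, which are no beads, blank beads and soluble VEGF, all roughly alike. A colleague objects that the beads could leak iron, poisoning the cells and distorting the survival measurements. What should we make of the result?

The iron objection turns on what differs between the groups. VEGF beads and blank beads bring the same magnetic material, at the same number per cell, into the same conditions. The iron oxide is enclosed in polymer and is poorly soluble near neutral pH, so little should escape in 36 hours. More directly, blank beads perform like no beads. Leakage large enough to poison cells or disturb either assay should have separated those two controls.

That cancellation could fail if VEGF coating increased bead uptake, exposing more beads to acidic lysosomes. However, extra iron toxicity would tend to lower ATP and raise caspase 9 activity, hiding a benefit. To create the result, iron would have to help the cells, or shift two different assays in opposite directions, only when VEGF was attached. That is unlikely over this period.

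A second difference could be cell number, if coated beads helped aggregates form or survive transfer. Yet simply carrying 40% more cells into the fibrin would raise total caspase activity along with ATP, whereas it falls by a third. ATP is not an exact cell count, but the two measurements together point to less cell death.

The result should be taken as good evidence that bead-tethered VEGF improves survival and reduces intrinsic apoptotic signalling in these aggregates over a day of hypoxia and low serum, where soluble VEGF as supplied does not. Iron leakage does not explain it, and the blank beads already provide the relevant control.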